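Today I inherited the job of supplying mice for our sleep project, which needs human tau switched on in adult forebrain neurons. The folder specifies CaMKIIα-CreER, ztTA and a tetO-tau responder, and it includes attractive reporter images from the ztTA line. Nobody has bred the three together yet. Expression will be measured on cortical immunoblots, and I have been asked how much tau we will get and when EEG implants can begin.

My honest forecast has to include zero. Those images cannot vouch for a different cross. With neuronal CreER and an APP responder, ztTA can deliver nothing, whereas the weaker-promoter ROSA-LNL-tTA gives about two to three times normal levels. I will start with ROSA-LNL-tTA, although that sparse evidence may not transfer to tau.

I will blot about four induced triples for human tau beside uninduced, nontransgenic and positive controls, then divide normalized total tau by the nontransgenic mean. Surgery dates and large-scale breeding can wait until I see the human protein.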